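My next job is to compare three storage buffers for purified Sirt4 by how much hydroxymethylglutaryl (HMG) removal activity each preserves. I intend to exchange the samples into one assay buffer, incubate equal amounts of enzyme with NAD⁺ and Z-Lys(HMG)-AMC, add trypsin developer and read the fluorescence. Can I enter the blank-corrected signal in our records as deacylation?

Sirt4 with an HMG substrate makes me stop and ask what is being counted. With the HMG-CPS1 peptide, nicotinamide release runs at two to three times the deacylation measured by mass spectrometry, whereas the two match for acetyl-CPS1. If I were inferring HMG removal from nicotinamide, I would need to quantify the product by LC-MS first.

My signal, though, comes from trypsin, which frees the fluorescent AMC only after the lysine has lost its acyl group. A substrate molecule that keeps its HMG stays uncut, however much NAD⁺ is consumed around it. Nicotinamide is never counted, so whatever lies behind the CPS1 discrepancy has no bearing on this readout. I am already measuring deacylated product.

The ordinary procedure will do. I'll include a no-NAD⁺ blank, give every well the same development time, stay within the linear range and compare signals per amount of enzyme. Then I'll record the result as deacylation of Z-Lys(HMG)-AMC and choose the buffer that preserves the most activity.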